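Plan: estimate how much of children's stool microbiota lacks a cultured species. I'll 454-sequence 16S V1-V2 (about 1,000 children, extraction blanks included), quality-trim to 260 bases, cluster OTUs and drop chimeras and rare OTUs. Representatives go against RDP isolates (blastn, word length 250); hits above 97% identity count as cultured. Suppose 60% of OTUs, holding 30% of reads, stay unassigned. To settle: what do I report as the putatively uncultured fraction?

The unassigned group represents uncultured organisms only if a sequence more than 97% identical to an isolate reliably finds that isolate. The step to examine is the word length, which looks like a speed setting but also acts as a filter. BLAST requires an exact match of that length before it begins an alignment.

On a 260-base query, the 97% rule is meant to allow up to seven differences. A 250-base word, however, tolerates differences only within the outer ten bases at either end. A single substitution or indel anywhere in the central 240 bases prevents the hit, even though the sequence is 99.6% identical. Assuming randomly scattered differences, the chance that a given 250-base stretch is intact is roughly 8% at 1% divergence and under 1% at 2%. The effective criterion is therefore near-perfect identity.

Trimming adds to this by leaving almost no room to place the word around a mismatch, and 454 sequencing introduces homopolymer indels. Using abundant representatives and dropping rare OTUs will reduce sequencing errors, and common species with many deposited isolates will often match exactly. Neither removes real variation among strains and rRNA copies in the variable V1-V2 region. Many OTUs from cultured species will consequently return no hit, and the inflation is likely to be large. Blanks and chimera removal cannot reveal it.

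Neither 60% of OTUs nor 30% of reads should be reported as putatively uncultured. They are upper bounds for the retained data, describing sequences without a nearly exact isolate match. The search should be rerun with a word length of about 11–28, or with a global aligner, requiring more than 97% identity over nearly the whole query. The remaining OTU and read fractions, both probably much lower, can then be reported as lacking a close cultured representative in that RDP release. Their values cannot be recovered from the present figures.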